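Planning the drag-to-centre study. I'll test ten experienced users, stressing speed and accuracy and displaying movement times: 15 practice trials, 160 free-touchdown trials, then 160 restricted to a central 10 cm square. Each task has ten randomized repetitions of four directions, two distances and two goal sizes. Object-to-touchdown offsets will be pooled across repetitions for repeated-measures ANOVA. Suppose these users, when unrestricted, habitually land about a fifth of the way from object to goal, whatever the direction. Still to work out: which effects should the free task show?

Landing a fifth of the way in makes the offset 20% of the object-to-goal distance, so farther objects should give larger offsets. Could pooling disguise a passing phase of learning or fatigue? That would require the strategy to change substantially within the block. These are experienced users following a habit, with practice beforehand, and 160 quick drags take only minutes. Randomization spreads any drift across conditions, and the restricted task comes afterwards, so it cannot carry over. The prediction holds: a main effect of distance, with goalward offsets proportional to it, no direction effect, and no reason to expect a goal-size effect or interactions.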